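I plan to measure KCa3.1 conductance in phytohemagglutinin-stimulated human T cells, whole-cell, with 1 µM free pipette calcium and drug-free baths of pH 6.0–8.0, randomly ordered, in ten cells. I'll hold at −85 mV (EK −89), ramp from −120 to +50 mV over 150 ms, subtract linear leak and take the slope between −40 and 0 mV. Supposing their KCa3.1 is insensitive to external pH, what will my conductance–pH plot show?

The difficulty is what else conducts between −40 and 0 mV. Activated human T cells carry hundreds or more Kv1.3 channels alongside KCa3.1, and your baths contain nothing to block them. Holding at −85 mV keeps Kv1.3 available, and it begins opening around −40 mV. Your ramp crosses the measurement window in about 35 ms, long enough for activation but too short for much inactivation. Raised internal calcium may reduce this current, but will not reliably remove it.

The contribution is unlikely to be small. Both channel populations can supply several nanosiemens, and the slope across Kv1.3's activation range includes the recruitment of channels as well as their conductance. It can therefore match or exceed the KCa3.1 slope. External acid shifts Kv1.3 activation to more positive voltages and reduces its current in this window. Randomising bath order cannot remove that reversible effect.

Leak subtraction adds another problem. KCa3.1 is voltage independent and approximately linear over the negative part of the ramp, so P/N subtraction or a line fitted there will remove most of it along with the leak. What remains would be almost entirely Kv1.3. Residual seal leak is minor by comparison.

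Your plot will most likely show apparent conductance falling with acidification, lowest at pH 6.0 and rising towards a plateau around 7.4–8.0, even though KCa3.1 itself is unaffected. To recover the flat relationship, take the slope from unsubtracted traces between about −120 and −70 mV, where Kv1.3 is closed, and define KCa3.1 as the component blocked by TRAM-34 at each pH. If you need the −40 to 0 mV window, block Kv1.3 with a selective inhibitor such as ShK-186 and confirm that block holds across the pH range. Avoid charybdotoxin, which blocks both channels.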